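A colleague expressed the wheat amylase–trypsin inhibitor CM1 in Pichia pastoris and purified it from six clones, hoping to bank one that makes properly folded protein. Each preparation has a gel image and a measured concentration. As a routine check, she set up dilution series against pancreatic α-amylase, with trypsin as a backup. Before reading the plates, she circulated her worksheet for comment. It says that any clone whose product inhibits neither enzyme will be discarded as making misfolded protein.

This rule could discard every clone. Soluble CM1 from Pichia can lack both namesake activities, as can 0.19 and CM3 from that host. The cause is unsettled, and missing partner subunits, tags, glycosylation or folding could each contribute. Negative plates would therefore not prove misfolding, and insect amylase cannot be assumed to rescue the screen.

She should keep the clones and examine structure directly, for example by comparing circular dichroism spectra at matched concentrations.

For function, she should choose a target from evidence on the same subunit in the same host. Failing that, α-glucosidase is worth a pilot. It is the best-supported target for CM3 made in human cells, although that evidence is thin and may not extend to yeast-made CM1. She can preincubate the enzyme with fresh CM1 dilutions, add p-nitrophenyl-α-D-glucopyranoside and record blank-corrected slopes at 405 nm. Inhibition equals 1 − (sample slope / matched-buffer slope). She should rank clones this way only if inhibition rises with dose, acarbose inhibits, and a mock purification from empty-vector yeast does not.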